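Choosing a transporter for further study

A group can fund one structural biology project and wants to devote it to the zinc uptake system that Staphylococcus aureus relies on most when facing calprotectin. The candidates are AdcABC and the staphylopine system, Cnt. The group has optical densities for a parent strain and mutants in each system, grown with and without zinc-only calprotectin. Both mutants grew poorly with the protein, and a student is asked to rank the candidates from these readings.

The ranking must wait for a series with wild-type calprotectin. Disabling the site that captures manganese and ferrous iron changes which transporter cells need, probably because those metals then impede zinc delivery by staphylopine. AdcABC may look important with the variant even where Cnt fully covers its loss against the natural protein. The group could thus fund a project on a dependence created by its reagent.

Regrow the strains across wild-type doses that range from harmless to strongly inhibitory for the parent. Hold background metals constant, with no excess manganese. Divide each blank-corrected density by that strain's untreated value to obtain R, and compare the candidates dose by dose using 1 − R(mutant)/R(parent). Keep the variant readings out of this ranking.

If only the Cnt mutant remains impaired, choose Cnt. A double mutant that fares worse than both single mutants would show that AdcABC still provides backup. If both single defects persist, rank them by size. The outcome needs measuring, because little is known about how this shift varies among strains and doses.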